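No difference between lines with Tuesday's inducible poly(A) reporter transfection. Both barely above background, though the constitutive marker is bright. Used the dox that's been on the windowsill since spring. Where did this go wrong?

The dox is the prime suspect. It degrades in light and in solution at room temperature, and the bright constitutive marker shows that the transfection worked. With neither line induced, you haven't yet tested whether they differ.

Make fresh doxycycline at 1 mg/ml in water, filter it, and freeze aliquots in the dark at −20 °C. Use newly bought or properly stored powder. If Tuesday's cells are still healthy and marker-positive, add 1 µg/ml now and read them in 24 hours. Otherwise, retransfect and compare 0, 0.1 and 1 µg/ml for 24 to 48 hours, replacing it every two days for longer runs.

If fresh dox does nothing, check that both lines actually have the transactivator. Many Tet-On plasmids need rtTA supplied separately, in which case cotransfect it. Confirm also that the system isn't Tet-Off, where dox suppresses expression. A known working inducible GFP run alongside will help: if that lights up and yours doesn't, sequence your plasmid and check the detection settings. Moving the reporter to a constitutive promoter is a reasonable fallback.

Once induction works, compare the lines by the ratio of readthrough to upstream signal, normalised to a no-site control, so that differences in dox response don't masquerade as differences in polyadenylation.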